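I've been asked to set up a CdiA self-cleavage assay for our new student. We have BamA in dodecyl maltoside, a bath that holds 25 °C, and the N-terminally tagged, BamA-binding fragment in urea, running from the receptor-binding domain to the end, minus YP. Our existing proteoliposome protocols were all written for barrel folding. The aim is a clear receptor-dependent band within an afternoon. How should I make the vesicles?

Every recipe I could copy was tuned for another activity of the same protein. Such a recipe only guarantees what that activity needs, and a partner that does some of the work itself can bring requirements nobody selected for.

CdiA is probably such a partner, using BamA as a landing site and entering the bilayer unassisted. If I took E. coli polar extract because BamA folds barrels in it, we would see no cleavage, and the student would spend weeks repurifying good protein.

So folding is no guide to the lipid. I couldn't have deduced the right one, but the known options are saturated C10 to C14 PCs, with DMPC best. I'll mix 40 µl of sonicated DMPC at 20 mg/ml with 200 µl of 10 µM BamA, ice it for five minutes, add 8 ml of detergent-free buffer and chill for 30 minutes. After two hours at 250,000 × g, I'll resuspend in 200 µl and sonicate briefly. Identically made empty vesicles should give only about a tenth cleaved in four hours, against over 70% with BamA.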